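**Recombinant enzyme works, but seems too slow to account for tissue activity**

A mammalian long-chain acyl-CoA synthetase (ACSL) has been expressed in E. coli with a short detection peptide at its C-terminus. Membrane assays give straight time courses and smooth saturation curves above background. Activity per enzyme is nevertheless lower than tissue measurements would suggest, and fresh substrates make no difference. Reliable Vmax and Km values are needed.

**Likely cause:** Suspect the peptide first. Human ACSL6 can be about ten times slower with a C-terminal tag than with an N-terminal one. Its small C-terminal domain must close to complete the active site, and extra residues probably interfere. The remaining activity still gives good curves, so only another construct will expose the loss.

**Remedy:**

1. Move the tag. Encode a start codon, hexahistidine, a short linker and the whole protein. Place the stop codon immediately after the final native residue.
2. Leave the N-terminal segment intact, since trimming it can alter velocity or apparent substrate affinity.
3. Prepare membranes with the new construct, the old construct, untagged enzyme and empty vector. Use separate cultures, because C-terminally tagged ACSL6 can suppress active enzyme in the same cell, probably through mixed dimers.
4. Measure every version with the same antibody against the ACSL itself. Include the monomer near 70 kDa and the dimer near 140 kDa, which survives mild SDS treatment.
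5. Use about 0.1 mM Triton X-100, below its critical micellar concentration of roughly 0.3 mM. Expect 1 mM to halve ACSL6 activity reversibly. Optimize ATP within 1–20 mM, as 50 mM can inhibit strongly.
6. Stay below 20% conversion. Compute (sample rate − empty-vector rate) / ACSL amount, and fit Vmax and Km for each version.
7. Confirm that tagged and untagged parameters match before comparing with tissue. Otherwise, use the untagged ones.

**Existing data:** Treat the old Vmax as a possible underestimate, even if it matches publications that used C-terminal tags. Remeasure it instead of multiplying by ten.

**Limits:** The tenfold estimate rests on narrow evidence that separates neither tag identity from position nor Vmax from Km effects. Experience differs between laboratories, and other tags or ACSLs may behave differently. The controls in step 3 let you check your own enzyme.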